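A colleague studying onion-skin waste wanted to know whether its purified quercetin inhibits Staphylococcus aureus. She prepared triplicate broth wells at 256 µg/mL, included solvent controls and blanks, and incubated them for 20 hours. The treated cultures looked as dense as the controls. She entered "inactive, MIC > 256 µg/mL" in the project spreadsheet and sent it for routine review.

The entry should read "no inhibition at 256 µg/mL after 20 hours; MIC not determined." With certain flavonols, growth reappears at only two to four times the minimum inhibitory concentration, so her triplicates may all sit above an effective range. Others require large doses or kill without regrowth. She should run doubling concentrations from 8 to 512 µg/mL at constant solvent and inspect each well before declaring inactivity across that range. Quercetin results vary between laboratories, so only a repeated series on her own strain will show whether she missed anything.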